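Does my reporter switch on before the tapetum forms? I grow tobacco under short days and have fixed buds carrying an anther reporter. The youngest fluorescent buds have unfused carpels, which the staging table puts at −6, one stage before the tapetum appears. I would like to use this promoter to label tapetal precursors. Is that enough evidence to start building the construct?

Reading anther stage from the carpels is customary, but carpels close too slowly for that. Under short days, the inner tapetum can appear about two days before the tips fuse, so your fluorescent anthers may already have one.

Section the buds first. Within each, score carpel fusion, inner tapetum, outer tapetum and fluorescence separately. Measure pistil length in the sections and order the buds by it, since timing may differ in your line. The promoter is a candidate precursor marker only if fluorescence appears in anthers that still lack an inner tapetum.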